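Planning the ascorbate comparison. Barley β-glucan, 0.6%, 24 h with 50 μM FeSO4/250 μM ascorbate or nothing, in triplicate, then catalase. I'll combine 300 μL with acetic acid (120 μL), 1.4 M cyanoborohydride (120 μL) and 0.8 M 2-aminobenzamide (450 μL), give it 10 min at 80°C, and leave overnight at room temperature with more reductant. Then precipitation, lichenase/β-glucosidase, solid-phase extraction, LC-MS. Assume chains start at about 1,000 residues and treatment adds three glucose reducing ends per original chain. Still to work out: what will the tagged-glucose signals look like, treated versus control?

Expect roughly four times as much tagged glucose in the treated samples as in the controls. Each original chain has one reducing end, and treatment takes that to four. The control will give a real peak, with the treated signal well above it.

Each 300 μL aliquot holds 1.8 mg of glucan, or about 11 μmol of residues and 11 nmol of chains. That means about 11 versus 44 nmol of ends before losses. Fragments averaging 250 residues should still precipitate well. The enzymes expose many more reducing ends, but only after the labelling reagents have been removed, so those stay untagged.

Could the hot acetic acid cut enough bonds to flatten the difference? It would take one extra cut per chain, or one bond in 1,000, to bring the ratio down to 5:2. The mixture is about 12% acetic acid, partly buffered by the other reagents, so the pH is roughly 3 to 4. Glucan linkages hydrolyse very slowly there. As a rough estimate, ten minutes at 80°C might break one bond in 100,000, and the night at room temperature adds little. Even ten times that would add only 0.1 end per chain to both groups, giving 4.1:1.1, or about 3.7.

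Keep the labelling conditions as planned. Integrate glucose–2-aminobenzamide at m/z 301.1 for [M+H]+ and expect a treated-to-control ratio near 4:1 across the triplicates.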